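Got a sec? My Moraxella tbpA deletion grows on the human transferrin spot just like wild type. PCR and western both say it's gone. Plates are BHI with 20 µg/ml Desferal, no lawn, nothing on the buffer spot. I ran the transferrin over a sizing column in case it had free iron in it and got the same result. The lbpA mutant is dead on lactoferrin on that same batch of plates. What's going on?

Most likely your Desferal is too low. On BHI, 20 µg/ml can stop a lawn yet still let Moraxella grow on transferrin without TbpA. The protein probably releases some iron on the plate, which the cells take up by a route involving CopB, so a sizing column won't help. The lactoferrin control doesn't exclude this, since lactoferrin holds iron more tightly and needs less chelator for a clean result.

Run both strains on 20, 30, 40 and 50 µg/ml Desferal, and check that the agar is near pH 7.4. Expect the mutant to drop out around 30, though this can shift with strain, medium and protein dose. Work comfortably above that cutoff, where wild type still grows strongly, and keep the tbpA mutant in every run. Test any other knockouts at both ends of the usable range, because the high end can make an accessory gene like copB look essential.

If the mutant still grows at 50, try 100 and spot dilutions of your prep beside transferrin from another supplier. Ideally, include apotransferrin loaded to about 30% saturation in bicarbonate buffer and then dialysed, since its empty sites capture stray iron. If only the original prep feeds it regardless of chelator, suspect another iron protein and replace it. Lactoferrin is almost the same size as transferrin, and haemoglobin may not separate well either. A tbpA lbpA double mutant would test for lactoferrin.

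If growth survives all that, recheck colonies from the spot itself by PCR, then delete tbpB as well before claiming a second transferrin receptor.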